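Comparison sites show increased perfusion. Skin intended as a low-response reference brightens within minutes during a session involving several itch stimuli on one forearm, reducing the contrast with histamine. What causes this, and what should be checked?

The likeliest cause is histamine's axon reflex flare, which spreads several centimetres within minutes and can engulf neighbouring sites. Replay the images and check these in order:

1. Brightening that spreads from the histamine site indicates flare. Put the reference on the other arm, or space sites at least 8 to 10 cm apart and give histamine last.
2. Brightening centred on the reference suggests needle trauma, vehicle irritation, scratching or carryover. Test vehicle alone with a fresh applicator. If the reference is injected cowhage extract or chloroquine, it can itself flare widely, probably by reaching deeper mechano-insensitive C-fibres. Pilot cowhage spicules, or inject 50 µL of β-alanine (8.9 mg/mL) or BAM8-22 (0.04 mg/mL).
3. A rise across the whole arm suggests warming, arousal or movement. Support the arm and acclimatise for 20 minutes.

If it's unclear, give histamine alone and image untouched skin on both arms. For existing data, use each site's baseline from before any stimulus, and exclude references that the flare reached.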